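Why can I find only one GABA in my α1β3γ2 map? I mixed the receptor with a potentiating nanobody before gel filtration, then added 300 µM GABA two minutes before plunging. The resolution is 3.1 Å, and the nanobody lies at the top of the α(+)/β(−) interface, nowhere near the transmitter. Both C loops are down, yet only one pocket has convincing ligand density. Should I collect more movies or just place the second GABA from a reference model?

Leave it unbuilt, and spend your microscope time on grids with GABA added before the nanobody. Your preformed complex may have had one pocket shut already. A potentiator can apparently tilt a subunit it barely touches, closing loop C on the far face and barring GABA at concentrations that would normally saturate. More movies would not fill such a site, and a lowered loop does not prove anything is beneath it.

Check which β3 the nanobody contacts and follow that chain to its loop C. This explanation predicts that it covers your blank pocket, with the occupied pocket belonging to the other β3. In a C1 map, view both at a threshold that shows the good GABA strongly, and verify that their aromatic side chains are similarly resolved.

Then reverse the additions, recording the times. Recovery of the second GABA supports kinetic exclusion. Otherwise, look into competition, negative cooperativity or local resolution. The mechanism has little evidence behind it so far, and low occupancy can be invisible, so report "no detectable GABA density" for now.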